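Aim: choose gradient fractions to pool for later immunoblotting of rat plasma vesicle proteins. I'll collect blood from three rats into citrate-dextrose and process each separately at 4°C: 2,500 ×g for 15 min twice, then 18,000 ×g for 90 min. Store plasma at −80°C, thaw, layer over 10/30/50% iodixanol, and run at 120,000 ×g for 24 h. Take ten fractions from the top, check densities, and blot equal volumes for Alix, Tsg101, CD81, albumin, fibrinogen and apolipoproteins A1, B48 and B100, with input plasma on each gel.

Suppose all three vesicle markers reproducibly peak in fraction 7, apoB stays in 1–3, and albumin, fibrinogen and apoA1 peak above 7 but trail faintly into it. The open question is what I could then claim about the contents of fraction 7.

Alix, Tsg101 and CD81 peaking together in three rats is good evidence that vesicles band in fraction 7, particularly if its density is roughly 1.1 g/ml. The earlier spins remove platelets and many large vesicles, so these should be mainly small ones. ApoB staying in 1–3 shows good separation from chylomicrons, VLDL and LDL.

The faint trails limit any claim of purity. HDL overlaps vesicles in density, and albumin, fibrinogen and apoA1 are so abundant in plasma that a small carry-over could rival vesicle protein by mass. That would matter for total-protein measurements, but it does not change the choice of fraction for immunoblotting. The contaminants peak elsewhere, so a target's profile across the gradient can show which population it follows.

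I can describe fraction 7 as enriched in small extracellular vesicles carrying Alix, Tsg101 and CD81, with no detectable apoB and with residual albumin, fibrinogen and apoA1. I'll use fraction 7, adding a neighbour only if it has strong vesicle markers and similarly faint contaminants.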